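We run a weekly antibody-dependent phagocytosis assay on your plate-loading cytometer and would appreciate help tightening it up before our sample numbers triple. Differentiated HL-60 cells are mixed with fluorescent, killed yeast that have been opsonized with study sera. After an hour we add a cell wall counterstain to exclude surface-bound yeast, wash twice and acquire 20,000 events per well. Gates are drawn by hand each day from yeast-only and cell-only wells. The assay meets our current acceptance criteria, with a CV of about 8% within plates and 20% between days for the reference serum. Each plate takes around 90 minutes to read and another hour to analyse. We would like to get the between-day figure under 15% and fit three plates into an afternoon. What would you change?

Start with the HL-60 cells, the likeliest source of between-day variation. Fix the passage window, seeding density and differentiation day, and set CD11b, CD35 and viability limits. Use single-use aliquots of one yeast lot, and normalize to a reference serum titration on every plate.

Replace hand gating with a template, holding fluorescence targets constant with daily beads. Try the template and normalization on old files first, judging the CV on an independent control serum.

For speed, acquire 5,000 gated cells, which gives about 2% counting CV at 30% positive. Halve the resuspension volume too, aiming for 30 to 40 minutes per plate. Fix after staining and washing (1% formaldehyde) so waiting plates don't drift, or stagger their starts. Run both protocols together on three days before switching study samples.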